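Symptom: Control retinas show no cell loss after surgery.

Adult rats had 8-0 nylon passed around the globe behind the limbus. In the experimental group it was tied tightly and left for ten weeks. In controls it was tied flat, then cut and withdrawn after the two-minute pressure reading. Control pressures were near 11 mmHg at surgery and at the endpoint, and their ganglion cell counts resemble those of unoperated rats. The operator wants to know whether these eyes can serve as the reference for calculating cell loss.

Action: Use them as planned, since this is the expected result. Flat sham loops cause trouble when they remain on the eye, where they appear to tighten and can raise pressure within three to five weeks. That is why retained shams need visible slack and weekly checks. These loops came out during surgery, leaving nothing to tighten. Calculate percentage loss as 100 × (1 − mean experimental count / mean control count), with the animal as the unit, and state in your methods when the control sutures were removed.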